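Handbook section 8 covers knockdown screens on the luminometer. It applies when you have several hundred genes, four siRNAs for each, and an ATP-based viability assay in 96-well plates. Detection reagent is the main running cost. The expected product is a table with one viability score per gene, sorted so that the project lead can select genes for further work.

Each well's glow reflects the intended knockdown plus repeatable side effects of the sequences used.

1. Blend a gene's four siRNAs at 5 nM apiece. Reading them separately costs fourfold and may rank genes no more reliably.
2. Average two independent, plate-normalized runs. Duplicates catch failures, but repetition cannot erase side effects.
3. Assign spare wells to unused sequences against top genes, because these test the target.
4. Compare blends and singles on an equally replicated subset, since experience varies between laboratories. Prefer singles only if they match another vendor's gene averages decidedly better.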